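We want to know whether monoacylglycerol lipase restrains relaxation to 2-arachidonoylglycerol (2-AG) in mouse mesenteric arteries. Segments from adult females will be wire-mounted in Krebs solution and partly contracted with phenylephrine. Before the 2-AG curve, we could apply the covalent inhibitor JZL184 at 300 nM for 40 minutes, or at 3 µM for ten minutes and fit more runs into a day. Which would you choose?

Either way, you'll infer an enzyme's role from the change a drug makes, which assumes that the drug leaves the other contributors to your signal alone. Knowing its advertised target can't guarantee that. Streptomycin, given to leaves to stop chloroplast protein synthesis, also slows removal of a protective pigment by an enzyme made elsewhere, apparently indirectly. It takes a separate pigment measurement to notice.

The other contributor in your bath is the phenylephrine contraction. In rat mesenteric arteries, JZL184 above 300 nM is said to weaken it directly or indirectly, by a route nobody has established. The evidence is slight, and for mice this is only a suspicion. If it holds, the quicker protocol would overstate the lipase's importance, and extra phenylephrine could restore force without curing the confound.

Choose 300 nM for 40 minutes. The usable dose stops where the inhibitor starts relaxing the vessel, and covalent binding lets you use time in place of concentration. That treatment is enough to enhance 2-AG relaxation in the rat. To find out whether mice tolerate it, record contracted segments with JZL184 alone and with vehicle over the length of a curve. The traces should match, and if the treated ones sag, lower the dose.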